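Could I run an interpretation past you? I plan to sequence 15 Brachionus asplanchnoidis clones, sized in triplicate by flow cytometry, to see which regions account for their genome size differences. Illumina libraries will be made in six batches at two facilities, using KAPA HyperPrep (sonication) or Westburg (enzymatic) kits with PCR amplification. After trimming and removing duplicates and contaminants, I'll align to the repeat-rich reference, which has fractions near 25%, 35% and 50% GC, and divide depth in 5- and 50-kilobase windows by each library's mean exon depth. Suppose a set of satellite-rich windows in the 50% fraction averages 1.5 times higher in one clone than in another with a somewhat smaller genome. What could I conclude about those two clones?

My first thought is that extra satellite copies would fit the larger genome. But I'm comparing windows at 50% GC with exons that are probably much more AT-rich. PCR efficiency depends on composition, and sonication and enzymatic fragmentation sample sequence differently. Dividing by mean exon depth corrects for sequencing effort while leaving those biases intact.

Could they reach 1.5-fold? Across that GC gap, with different kits, batches and facilities, I think they readily could. A satellite repeats the same motif, so its bias won't average out across windows. Duplicate removal could also distort the ratio, because independent reads piled onto collapsed repeats can look like duplicates. Flow cytometry establishes which genome is larger, but a technical shift could easily point the same way.

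So I couldn't yet conclude that these clones differ in satellite copy number, or that these regions explain their size difference. Sharing a batch would make that more credible. I'd plot depth against GC for each library, check whether stable single-copy regions near 50% GC shift too, and compare results before and after deduplication. Then I'd sequence both clones together with PCR-free libraries, or measure the satellite by quantitative dot blot. If the difference survives, I'd convert it to megabases and compare that with the cytometry gap.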